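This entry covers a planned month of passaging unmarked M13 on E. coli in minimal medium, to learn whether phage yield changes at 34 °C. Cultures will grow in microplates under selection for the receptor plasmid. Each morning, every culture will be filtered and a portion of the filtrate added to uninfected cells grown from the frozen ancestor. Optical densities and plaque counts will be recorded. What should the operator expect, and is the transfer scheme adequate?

Run the transfers as written, and expect the phage to keep propagating. M13 can die out when the bacteria themselves are carried forward with no supply of fresh hosts. Here, free phage meet a new susceptible population every morning, so no supplement is needed.

1. Grow each day's recipients from the frozen ancestor, away from phage work. This keeps the host uninfected and consistent between passages.
2. Filter each culture separately and inoculate with the planned volume. Filtration leaves the old bacteria behind, so only the phage lineage continues.
3. Include a well of recipients with no filtrate. It provides a growth baseline and a sample to test for stray phage.
4. Count plaques on ancestral lawns after the same incubation time at each passage. Yield depends on how long the cells have been producing phage.
5. Store the starting phage and periodic filtrates, so that a failed passage can be repeated.
6. At the end, grow starting and evolved phage side by side from equal inputs, and judge the change in yield from those titres.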